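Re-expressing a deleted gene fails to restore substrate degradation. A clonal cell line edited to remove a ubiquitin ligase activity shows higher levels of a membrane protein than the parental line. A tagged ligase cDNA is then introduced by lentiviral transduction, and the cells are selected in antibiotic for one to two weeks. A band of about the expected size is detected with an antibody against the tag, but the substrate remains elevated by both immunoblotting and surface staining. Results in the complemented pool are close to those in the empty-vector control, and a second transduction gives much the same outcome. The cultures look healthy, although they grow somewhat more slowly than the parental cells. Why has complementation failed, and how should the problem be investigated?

My best bet is that the elevated substrate reflects clonal variation or an off-target edit. One clone differing from its parent does not establish causation, although a tagged band does not establish functional complementation either.

1. The phenotype may be unrelated to the ligase. Compare substrate mRNA and run a cycloheximide chase, since more mRNA with an unchanged half-life points to increased synthesis. Test fresh knockout pools made with two independent guides, or siRNA in parental cells. If efficient depletion does not reproduce the phenotype, abandon the clone.

2. The construct may be inactive. Tags can disrupt targeting or catalysis, particularly at the C terminus of HECT ligases, and the isoform may be wrong. Sequence the insert, check localisation and test a known substrate. Try untagged cDNA with a separate fluorescent marker, alongside an inactive mutant.

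3. Too few cells may express a useful amount. A minority can supply the band, and selection can favour low expressers if the ligase impairs growth. Co-stain for tag and substrate by flow cytometry. If tag-positive cells are rescued, sort them using a linked marker or assay 48 to 72 hours after transduction. An inducible vector also lets you avoid excess ligase, which can disrupt complex assembly.

4. Persistent Cas9 may be cutting the cDNA. This applies if Cas9 and the guide were stably integrated, and small in-frame deletions can leave a normal-looking band. Sequence the integrated transgene and introduce silent changes in the PAM or seed region.

I would do the co-staining and mRNA measurement first, while starting the independent knockouts. Put the construct into those pools too, because rescue there would validate it and implicate the original clone. If fresh knockouts reproduce the phenotype but untagged, guide-resistant cDNA still fails, check whether editing left an interfering truncated protein, then repair the endogenous locus or use a degron knock-in.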